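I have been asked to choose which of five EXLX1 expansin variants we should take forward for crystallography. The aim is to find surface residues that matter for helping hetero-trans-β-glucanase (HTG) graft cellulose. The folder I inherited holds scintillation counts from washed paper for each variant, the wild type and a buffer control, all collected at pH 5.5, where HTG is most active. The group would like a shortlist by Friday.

I can't rank these yet. At HTG's optimum even wild-type EXLX1 may give no boost, so working and defective variants could look identical. I'd expect the clearest stimulation around 4.5 and a milder effect at 6–6.8, but the evidence is limited and variants might peak elsewhere. I'll therefore assay every protein and matched buffer at pH 4.5, 5.5, 6.0 and 6.8, in triplicate and within the linear period. After subtracting inactivated-enzyme blanks, I'll calculate ratios and differences against buffer at each pH, then shortlist from those profiles.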